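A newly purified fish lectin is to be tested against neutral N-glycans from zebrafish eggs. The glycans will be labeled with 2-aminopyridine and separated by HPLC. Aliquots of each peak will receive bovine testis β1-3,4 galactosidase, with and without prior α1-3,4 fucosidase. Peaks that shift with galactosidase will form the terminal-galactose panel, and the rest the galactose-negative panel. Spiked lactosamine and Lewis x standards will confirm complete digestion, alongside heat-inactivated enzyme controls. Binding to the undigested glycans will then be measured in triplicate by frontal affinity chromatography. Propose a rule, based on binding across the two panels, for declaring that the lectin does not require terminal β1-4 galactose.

A glycan from these eggs reaches the negative panel by failing to move after digestion. Oligomannose structures will arrive there because they have no galactose. What else could arrive with them?

Lewis x is the obvious candidate, since its fucose shields the galactose, but prior fucosidase addresses that, provided a shift in either arm counts as positive and is judged against the defucosylated position. Inactive enzyme or an inhibitory fraction would be exposed by the spiked standards. Sialic acid caps are excluded by taking neutral glycans, and the heat-inactivated controls cover shifts caused by incubation alone.

Those standards, however, show only that the enzymes cleave lactosamine and Lewis x. Fish glycans can carry galactose in less familiar settings, including β1-4 linkage to another galactose or to core α1-6 fucose. The α1-3,4 fucosidase would leave that core fucose in place, and the galactosidase may work poorly on the galactose attached to it. Such a glycan could keep its retention time while both standards digest completely.

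It would then go, intact, onto the affinity column. A lectin that strictly requires terminal β1-4 galactose could bind it well, and triplicates would faithfully reproduce the misleading result. A fish lectin might plausibly favor just such a fish structure, so even a rare misassignment matters.

Would comparing panel averages help? It would not, because one true galactose-free ligand disproves the requirement, whereas many nonbinders prove little. Everything rests on the identity of the negative peaks that bind. Mass alone may not establish it, since galactose and mannose weigh the same.

I would therefore declare terminal β1-4 galactose unnecessary only if at least one negative-panel glycan is retarded beyond a nonbinding reference in all three runs, by clearly more than the run-to-run error, and is independently shown to lack galactose. Analyze only the binding peaks, using tandem mass spectrometry with monosaccharide composition. If one is galactose-free, make the declaration. If all contain galactose or remain unresolved, or none binds, leave the requirement undecided.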